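A difference can arise and disappear while an experiment is still running, leaving little for the last measurement to find.

Low doses of antibiotics shift the bacterial community in fish-tank water. About a week after dosing ends, the water can resemble that of untreated tanks, possibly because water exchange flushes out both drugs and bacteria.

Non-growing yeast given isotope-labelled formate as their only fuel build the label into free amino acids. By the third day, labelling can have fallen despite refeeding, probably because the starving cells recycle old, unlabelled carbon. In both cases, a late sample makes a real response look slight.

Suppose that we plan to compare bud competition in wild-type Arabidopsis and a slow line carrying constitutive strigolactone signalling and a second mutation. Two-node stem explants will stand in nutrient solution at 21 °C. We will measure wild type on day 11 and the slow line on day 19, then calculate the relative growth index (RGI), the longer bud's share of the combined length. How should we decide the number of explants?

Before counting replicates, notice that one reading stands for many days of development. If an early gap closes in that time, replication only makes the underestimate more precise. Here the gap is between buds, and what closes it, as washout seems to in the tank, is catch-up growth. In some lines of this kind, the dominant branch often stops and the suppressed bud then grows. Buds of 40 and 4 mm score 0.91, but once the second reaches 36 mm they score 0.53, and strong competition is reported as weak.

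A low final RGI indicates weak competition only if the buds grew at the same time. Therefore size each batch so that both buds can be measured daily, and add batches for replication. For every explant, plot top against bottom bud length, joining successive days. A diagonal path shows simultaneous growth, whereas a run along one axis followed by a sharp turn shows sequential growth. Use a pilot to estimate how often each occurs, and choose the number of explants needed to compare those frequencies.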